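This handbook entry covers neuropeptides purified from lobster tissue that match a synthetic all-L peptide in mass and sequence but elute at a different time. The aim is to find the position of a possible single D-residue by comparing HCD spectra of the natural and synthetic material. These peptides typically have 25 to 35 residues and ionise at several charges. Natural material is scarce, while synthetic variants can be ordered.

1. Choose the precursor charge by running a known central epimer against the all-L peptide at every abundant charge. Coverage cannot guide you: liraglutide's 4+ reveals central sites through doubly charged y ions, while its 3+ fragments completely without revealing them. Transfer to neuropeptides is unproven.

2. Scan energy at each charge, since lower charges usually need more.

3. Collect 20 spectra per sample. Match b and y ions within 10 ppm, keeping charges separate, and divide by summed matched intensity to make spectra comparable. Subtract the reference, t-test the differences and plot them by position.

4. Keep a setting where a fragment near the known site differs significantly, yet stays steady between separate all-L runs. This guards against drift.

5. Run the natural peptide there. A y(n) gain in an N-residue chain suggests residue N − n or its predecessor. Confirm with synthetic epimers, because this offset is provisional.

6. Record flat profiles as unresolved, since D-residues can go unmarked. If no setting distinguishes the known epimer, save the extract for another method.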